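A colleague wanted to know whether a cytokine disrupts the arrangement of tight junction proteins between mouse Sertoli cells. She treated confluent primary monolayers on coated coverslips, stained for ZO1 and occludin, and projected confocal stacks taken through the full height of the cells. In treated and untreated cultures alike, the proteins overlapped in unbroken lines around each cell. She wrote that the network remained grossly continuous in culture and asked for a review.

Check first which way the images face the junctions, because that decides whether a break could have been seen. Here they face the right way, and her conclusion stands.

Overlapping ZO1 and occludin can mislead in cross-sections of testis. There the junctions form a mesh parallel to the tubule wall, and the blade reduces it to basal dots and arcs that may look alike whether or not it is connected. A claim about continuity in that tissue needs surface views of whole tubules.

Her cells, however, grew as a single layer on coverslips. The network already lies in the imaging plane, each cell's entire perimeter is visible, and no second layer contributes signal that could cover a gap. Fragmentation would have appeared as interrupted outlines.

She should finish the analysis as planned, comparing several fields from each independent culture at matched settings. No different preparation is needed. Her sentence can stay as written, since it describes gross continuity in culture and makes no claim about permeability.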